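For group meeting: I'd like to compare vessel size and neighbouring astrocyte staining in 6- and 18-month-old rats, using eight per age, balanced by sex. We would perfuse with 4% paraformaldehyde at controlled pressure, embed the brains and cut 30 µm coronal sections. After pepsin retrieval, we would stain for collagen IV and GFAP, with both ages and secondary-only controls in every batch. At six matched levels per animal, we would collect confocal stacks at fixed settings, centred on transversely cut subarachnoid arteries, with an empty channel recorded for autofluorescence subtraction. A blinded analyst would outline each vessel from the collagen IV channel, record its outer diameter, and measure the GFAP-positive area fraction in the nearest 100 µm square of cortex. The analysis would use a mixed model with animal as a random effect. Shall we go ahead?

If age changes these arteries and the astrocytes beneath them, we first need the vessels to reach the microscope still beside their cortex. Removing the brain can tear the arachnoid, but rat surface arteries generally stay with the pia, and embedding supports them during cutting. We may lose some, though probably too few to undermine six levels per animal.

Then we need a boundary we can trace. Collagen IV surrounds the smooth muscle cells as well as underlying the endothelium, so it should give us a consistent outer edge of the muscular wall, and pepsin helps expose it after fixation. The pial basement membrane will stain too, but a transverse arterial ring should be easy to distinguish from that sheet. Pepsin could weaken GFAP staining, although having both ages in every batch keeps variable digestion from masquerading as ageing. Controlled perfusion pressure likewise makes the fixed diameters comparable, even though they will differ from those in life.

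Could we be looking for astrocytes where there are none? Subarachnoid arteries have no sleeve of endfeet, but we are measuring the nearest cortex, where the glia limitans and superficial astrocytes provide real signal. That bright border should occupy only part of a 100 µm square, leaving room for area fraction to rise. Lipofuscin is the likeliest source of a false increase in older rats, and the empty channel and secondary-only sections address it. Blinding protects the outlines, while the mixed model stops us treating many vessels as many animals. With eight rats per age, we could still miss a subtle effect or one confined to one sex.

None of these risks looks strong enough to justify extra work. We should go ahead as written, comparing fixed arterial outer diameter and adjacent superficial cortical GFAP coverage between the two ages.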